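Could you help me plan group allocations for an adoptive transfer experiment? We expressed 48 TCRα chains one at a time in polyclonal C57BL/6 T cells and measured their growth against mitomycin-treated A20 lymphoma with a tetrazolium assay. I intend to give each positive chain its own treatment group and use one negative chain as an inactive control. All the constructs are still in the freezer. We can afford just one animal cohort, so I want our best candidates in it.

Settle the candidate list before allocating animals. Killing can occur without detectable growth against tumor, so your list may lack about half the effective chains, and your inactive control could be a killer.

1. Rescreen all 48 against BALB/c splenocytes, which share A20's haplotype, with C57BL/6 splenocytes as controls. Treat stimulators with 25 µg/mL mitomycin C for 45 minutes at 37°C and wash three times. Culture 300,000 with 100,000 responders for 72 hours in triplicate, alongside tumor plates, and repeat.
2. Advance any chain that, with either stimulator, significantly exceeds its own backgrounds and the corresponding untransduced and vector-only responses.
3. Incubate candidates with untreated fluorescent A20 at 2:1 for 24 hours. Add propidium iodide and divide dead targets by total targets.
4. Assign treatment groups to chains that kill significantly above control T cells while sparing syngeneic EL4.

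The expected loss is based on sparse evidence, and killers could also fail both screens. Include several such chains in step 3, and choose an inactive control that you have shown does not kill.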